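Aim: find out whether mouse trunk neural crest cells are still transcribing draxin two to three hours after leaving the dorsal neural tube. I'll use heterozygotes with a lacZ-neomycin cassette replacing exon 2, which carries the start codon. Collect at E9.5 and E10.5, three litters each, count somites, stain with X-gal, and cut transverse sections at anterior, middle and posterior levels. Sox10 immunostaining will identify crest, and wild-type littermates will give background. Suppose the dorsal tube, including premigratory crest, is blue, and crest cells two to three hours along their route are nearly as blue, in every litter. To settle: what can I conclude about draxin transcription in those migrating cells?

I can't tell from this whether the migrating cells are still transcribing draxin. The blue shows only that the locus was active in them or their precursors.

X-gal detects β-galactosidase protein, which typically persists for many hours to days. These cells were in the blue dorsal tube just two to three hours earlier and carried their enzyme out with them. Taking a rough half-life of a day, a complete shutoff at emigration would still leave over 90% of it, and at most one division would dilute it in that time. X-gal staining also saturates, hiding modest differences. Nearly as blue is therefore what I'd expect whether transcription continued or stopped. More litters, Sox10 and the wild-type controls establish reproducibility, cell identity and background, but none of them dates the enzyme.

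To settle it, I'll run fluorescent in situ hybridization with draxin intron probes on wild-type sections, alongside Sox10. Nascent nuclear spots in migrating crest would show ongoing transcription. Their absence, with the dorsal tube positive in the same section, would indicate shutoff.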